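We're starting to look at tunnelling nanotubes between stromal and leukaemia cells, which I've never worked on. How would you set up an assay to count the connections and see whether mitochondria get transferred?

I'd count the nanotubes in live co-cultures and measure mitochondrial transfer by flow cytometry in parallel wells. The tubes break easily with fixation, washing and strong light, so fixed counts can badly underestimate them.

1. Label the stroma (HS-5 is a convenient start) with stably expressed mitochondrial GFP, and give the leukaemia cells a red membrane marker. MitoTracker leaks between cells and creates false transfer, so use it only for a pilot.
2. Seed stroma on glass-bottom dishes to reach 50 to 60% confluence, leaving gaps where tubes are visible. The next day, add leukaemia cells at about 1:1 to 5:1, and examine at 4 and 24 hours.
3. Add a far-red membrane stain, such as wheat germ agglutinin, gently just before imaging. Image at 37°C with CO2, ideally on a spinning disc, using 60x, low power and 0.3 to 0.5 µm steps.
4. Define a nanotube beforehand as a continuous connection under 1 µm wide, suspended above the glass. Score blind, using about 20 preselected fields per condition in three independent experiments. Report tubes per 100 leukaemia cells and the percentage of cells connected.
5. At 24 and 48 hours, measure the percentage of live, single leukaemia cells that are GFP positive, gated against monoculture. Exclude stromal doublets carefully, using CD45 and a stromal marker such as CD90. Sort some positives and confirm that the mitochondria are inside.
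6. Include a 0.4 µm transwell and conditioned medium to test contact dependence. Low-dose cytochalasin D or latrunculin provides supporting evidence, but check viability, and remember that both also inhibit other uptake routes.

Transfer alone doesn't establish the route, so try to film mitochondria moving along a tube, at one frame every 15 to 30 seconds. Swap the labels to test the reverse direction.

If you need fixed samples for phalloidin, gently add warm 4% formaldehyde with about 0.1% glutaraldehyde, and compare with live counts. For primary cells that resist labelling, identify them with antibodies and keep the stroma as the labelled donor.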